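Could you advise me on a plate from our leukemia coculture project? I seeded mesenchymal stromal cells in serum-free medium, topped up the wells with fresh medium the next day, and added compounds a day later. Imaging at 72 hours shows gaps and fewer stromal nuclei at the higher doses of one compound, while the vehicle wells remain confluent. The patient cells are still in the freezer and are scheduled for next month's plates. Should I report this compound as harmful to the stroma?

Normalize the live stromal count at each dose to the vehicle mean on the same plate, and fit a concentration-response curve. A reproducible decline with dose supports reporting an adverse effect on the stroma.

Gaps can have another explanation in coculture. Primary leukemia cells added in fresh serum-free medium can detach a healthy monolayer even without drug, and suspending them in stroma-conditioned medium reduces that risk. Your patient cells are still frozen, however, so that cause cannot be operating on this plate. The fresh top-up does not call for a change of medium or a reinterpretation of the counts.

Proceed with the ordinary checks. Confirm that solvent concentration was equal across doses, that the affected wells were not all at the plate edge, and that the nuclear outlines match the images. Repeat the dilution series on an independent plate, including a dead-cell stain if you need to distinguish killing from slowed growth or lost adhesion. Then report the concentration that halves the stromal count, provided your doses span it.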